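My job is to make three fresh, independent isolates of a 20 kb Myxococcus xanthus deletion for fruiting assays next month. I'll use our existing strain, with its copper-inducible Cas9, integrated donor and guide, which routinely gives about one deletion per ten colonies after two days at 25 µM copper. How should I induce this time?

That customary dose is mild, and mild inputs can leave weak responders looking inert. With a weak guide, staying below the growth limit can yield nothing, probably for lack of Cas9. I'd then try four hours at 200 µM, since cells survive that briefly and recover on plates without inducer.

But that problem requires a guide that falls short at the mild dose. Mine already delivers this very deletion in this very strain, so pulsing would mainly save time, and I have enough.

I'll induce three separate cultures at 25 µM for 48 hours. Screening 30 colonies from each gives about a 95% chance of a hit per culture, and I'll confirm those by PCR and sequencing.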